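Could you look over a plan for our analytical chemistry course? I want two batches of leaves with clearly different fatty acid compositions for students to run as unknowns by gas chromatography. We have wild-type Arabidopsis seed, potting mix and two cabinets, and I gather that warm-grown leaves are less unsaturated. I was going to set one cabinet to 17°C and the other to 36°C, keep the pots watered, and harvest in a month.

Those temperatures should give a clear contrast, provided the hot cabinet holds at least 80% relative humidity. At a typical 60%, you may have almost nothing to harvest. That air has twice the drying power of air at 80%, and seedlings probably cannot keep up however often you water. With humid air, they can grow leaves for about a month at 36°C.

1. Put a logger at pot height in the heated cabinet. Add a humidifier or vented covers if necessary, and check the temperature again.
2. Try a tray well before term, because the 80% minimum comes from just one laboratory. If it stalls, try higher humidity before lowering the temperature.
3. Raise seedlings for seven days at 17°C under continuous light at 120–150 µmol m⁻² s⁻¹, then move half into the humid heat.
4. Collect expanded rosette leaves 25–30 days later for methyl ester preparation.

Students should find that 18:3 makes up roughly half the fatty acids in the cool batch and a fifth in the warm one. Save next year's seed from cool plants, as the hot ones will be sterile.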